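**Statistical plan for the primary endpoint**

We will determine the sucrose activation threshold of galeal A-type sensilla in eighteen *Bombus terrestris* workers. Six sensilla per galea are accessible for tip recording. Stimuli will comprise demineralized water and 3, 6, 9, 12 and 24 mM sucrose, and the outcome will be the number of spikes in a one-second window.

The conventional analysis would pool all six sensilla and adjust additively for position or subtract blanks. We will instead analyze only the distal three in every worker. Sensilla 4–6 give stronger water responses that sorting cannot separate from the main sugar neuron's activity. Solutes suppress those responses, so either adjustment would understate sugar-evoked firing and could inflate the threshold. As positional evidence is sparse, a water-only pilot will check the selection before sucrose testing. The endpoint will be the lowest concentration significantly exceeding water on sensilla 1–3 after multiplicity adjustment.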